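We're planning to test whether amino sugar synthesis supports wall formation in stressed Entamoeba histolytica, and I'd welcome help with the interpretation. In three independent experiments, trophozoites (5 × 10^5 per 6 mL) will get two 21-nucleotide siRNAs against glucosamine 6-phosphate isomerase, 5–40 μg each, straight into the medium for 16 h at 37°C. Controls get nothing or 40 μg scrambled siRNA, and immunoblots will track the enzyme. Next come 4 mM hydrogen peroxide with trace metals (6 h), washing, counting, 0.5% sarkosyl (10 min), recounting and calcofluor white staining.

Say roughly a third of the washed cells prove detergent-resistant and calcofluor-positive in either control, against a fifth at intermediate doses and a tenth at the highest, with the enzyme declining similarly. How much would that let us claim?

Glucosamine 6-phosphate isomerase links fructose 6-phosphate to the amino sugars used to build chitin. Sarkosyl lyses unprotected trophozoites, while calcofluor stains wall polysaccharide, so your two counts and the stain measure the fraction of recovered cells that have built a protective wall.

That fraction could also fall if soaking in siRNA simply killed the amoebae, but the design makes this unlikely. The 40 μg of scrambled RNA, roughly 0.5 μM, leaves the yield at the untreated level. Even if you pool the two siRNAs, doses up to 20 μg each fall within that RNA load, and the effect is already present at intermediate doses. Cells that lyse before washing also drop out of the denominator, so losing them would not itself lower the percentage. General soaking toxicity therefore doesn't explain the pattern.

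Provided the three experiments agree, you could claim that knocking down the isomerase reduces peroxide-induced formation of detergent-resistant, calcofluor-positive cells in a dose-dependent way, by about 40% at intermediate doses and 70% at the highest. With the protein declining in parallel, that is good evidence that the enzyme contributes to wall formation, and it supports your proposed role for amino sugar synthesis. Call the products cyst-like structures, since these assays score the wall and do not establish mature cysts, and plot each experiment's resistant fraction against its normalised enzyme level.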